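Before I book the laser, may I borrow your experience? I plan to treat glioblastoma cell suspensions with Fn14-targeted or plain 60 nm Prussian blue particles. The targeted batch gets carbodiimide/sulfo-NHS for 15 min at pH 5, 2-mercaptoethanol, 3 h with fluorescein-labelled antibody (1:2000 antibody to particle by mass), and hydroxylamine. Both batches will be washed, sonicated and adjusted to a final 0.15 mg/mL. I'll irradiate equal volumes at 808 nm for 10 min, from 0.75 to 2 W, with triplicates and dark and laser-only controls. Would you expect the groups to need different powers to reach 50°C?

No, I'd expect both groups to reach 50°C at about the same power.

Could the antibody change the absorption? The heat comes from charge transfer between iron centres throughout the Prussian blue lattice, so a surface modification would have to alter much of the particle to matter. At 1:2000, antibody is only 0.05% of the mass, which works out at roughly one molecule per two or three particles even with complete coupling. Neither protein nor fluorescein absorbs appreciably at 808 nm. You're also washing out the coupling reagents, redispersing the particles and matching the final concentration, so both tubes should contain essentially the same amount of absorber.

Targeting may put more particles on the cells, but heat spreads across a cell's width in around a millisecond. Over ten minutes, bulk temperature depends on the total particle content, whether bound or free.

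Book the same 0.75 to 2 W series for both, start them at the same temperature, and expect heating curves that overlap within replicate scatter.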